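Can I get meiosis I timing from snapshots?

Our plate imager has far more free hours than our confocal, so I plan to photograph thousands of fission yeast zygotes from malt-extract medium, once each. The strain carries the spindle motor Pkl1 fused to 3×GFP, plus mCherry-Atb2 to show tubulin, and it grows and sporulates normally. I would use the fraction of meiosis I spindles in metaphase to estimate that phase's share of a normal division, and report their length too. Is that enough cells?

**Best answer:** You have plenty of cells, but the strain will bias both numbers. In fission yeast, Pkl1-3×GFP prolongs meiosis I metaphase and shortens the metaphase spindle, even though growth, spore counts and mitotic spindle dynamics look normal. Snapshots catch a longer phase more often, so you would count too many metaphases and measure them too short.

Spend your confocal hours on choosing the strain. Film about 20 tagged zygotes and 20 with untagged Pkl1, all carrying mCherry-Atb2 and all on malt extract. Stacks every minute for 180–240 minutes at 25°C will do. Compare length and duration separately for assembly, the metaphase length plateau and anaphase elongation. Also look for spindle collapse and protruding microtubules, in about 100 cells per strain if occasional defects matter.

A tagged strain is usable only in the phases that match the control, and metaphase is the one this tag distorts. If you later need to see Pkl1 there, try a different tag and put it through the same comparison. Your present question needs only tubulin, so load the plate imager with the untagged-Pkl1 strain.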